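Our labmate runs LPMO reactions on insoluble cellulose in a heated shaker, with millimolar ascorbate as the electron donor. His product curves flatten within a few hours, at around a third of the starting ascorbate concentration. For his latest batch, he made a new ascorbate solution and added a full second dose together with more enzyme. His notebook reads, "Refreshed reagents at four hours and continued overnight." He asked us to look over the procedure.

The procedure needs a portion that receives only enzyme. At roughly one ascorbate per cut, his yield does not show that the donor was gone, even though bound products and side reactions consume some too. LPMOs can stop working while both donor and cellulose are still usable. A full ascorbate refill may then harm the replacement enzyme and reduce the final yield. Peroxide is the likely culprit, though that is inferred and the evidence covers few enzymes.

Next time, he should confirm the plateau with two samples and then compare five aliquots: unsupplemented, copper-loaded enzyme only, ascorbate only, both together, and cellulose with ascorbate. All doses should match the originals. After about 20 hours, he should filter them, digest the filtrates with endoglucanase and quantify oxidized dimers and trimers by chromatography, adjusting for added volume.

A gain over the control from enzyme only, with none from the enzyme-free additions, means that he lost the catalyst. He should leave out the ascorbate unless it improves on that gain, and reassess before another refill.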